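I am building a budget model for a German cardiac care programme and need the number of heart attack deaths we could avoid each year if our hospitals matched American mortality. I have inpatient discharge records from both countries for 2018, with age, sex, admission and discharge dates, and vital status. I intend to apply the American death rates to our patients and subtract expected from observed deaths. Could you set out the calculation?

Fix the benchmark first. American emergency department deaths may be billed as outpatient visits, while Germany normally bills such patients as inpatients. Your subtraction would count Germany's fuller recording as avoidable deaths.

In both countries, remove every stay with identical admission and discharge dates, whether the patient lived or died. Recalculate American rates by age and sex, apply them to the remaining German cases, and subtract these expected deaths from the remaining German deaths. Show your original estimate alongside. The new figure omits arrival-day deaths, and any excess is not necessarily avoidable, since severity and coding may also differ.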